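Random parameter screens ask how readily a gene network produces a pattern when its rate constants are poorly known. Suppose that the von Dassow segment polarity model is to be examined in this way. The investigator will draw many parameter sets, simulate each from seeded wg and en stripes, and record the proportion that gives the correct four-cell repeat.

That proportion depends heavily on the unseeded species. Setting them all to zero is convenient, but it overlooks most sets capable of patterning. In the embryo, ci and ptc expression precedes en. To represent this, solve the five steady-state equations for ci, CI, CN, ptc and PTC, taking EN and HH as zero, anew for each parameter set. Use the solution everywhere outside the en stripe, including wg cells, and use zeros within it. Successes rise about sixfold. Reject a parameter set only after it has been run from this start.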